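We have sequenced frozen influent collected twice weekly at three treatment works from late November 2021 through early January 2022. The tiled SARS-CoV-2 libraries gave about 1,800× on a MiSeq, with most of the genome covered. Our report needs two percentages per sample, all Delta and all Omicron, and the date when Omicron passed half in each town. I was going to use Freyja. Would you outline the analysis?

Freyja suits this job. One barcode per lineage causes trouble when you need to separate close relatives, such as a parent and child. Circulating genomes carry additional mutations, sometimes shared with the neighbor, and abundance can shift between them regardless of depth. For that question, you would fit haplotypes from the full tree with WEPP and then sum them.

You are reporting all Delta against all Omicron. Dozens of mutations separate those groups, and abundance misplaced between two Delta sublineages still lands in the Delta total. Go ahead as follows.

1. Align the reads to the reference used by the barcodes. Trim primers with the correct scheme, and exclude bases below Phred 20.
2. Inspect coverage at sites separating the groups. Omicron caused some amplicons to drop out with older primers, so confirm that informative sites remain covered across the genome. Check your negative controls too.
3. Run `freyja variants` on each trimmed alignment to obtain allele frequencies and depths.
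4. Run `freyja demix` with a barcode file containing both groups. Keep that version for the whole series and record it.
5. Add up each group's members, counting AY lineages with Delta and BA lineages with Omicron. Show anything else as other, and investigate if that share is substantial.
6. Run `freyja boot`, summing by group within each replicate before taking intervals. These describe read sampling noise, but leave out variation from collection and extraction.
7. Plot both totals for each town. Report the crossing as the interval between the sampling dates that bracket 50%, widening it if nearby estimates are uncertain.
8. Compare the curves with local clinical proportions, allowing roughly a week's lag.

Keep the report at the level of these two totals, since the finer sublineage rows in the output are less dependable.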